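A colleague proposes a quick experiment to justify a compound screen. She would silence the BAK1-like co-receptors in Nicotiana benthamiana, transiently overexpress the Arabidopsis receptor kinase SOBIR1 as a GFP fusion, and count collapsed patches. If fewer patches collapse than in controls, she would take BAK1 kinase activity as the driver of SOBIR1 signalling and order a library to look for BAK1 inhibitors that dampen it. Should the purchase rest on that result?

Review: The counts alone cannot justify it. In these plants, silencing reduces how much Arabidopsis SOBIR1 accumulates, and the part this plays in the milder cell death remains unsettled. She could end up choosing a signalling target on the strength of a receptor shortage.

She should first immunoprecipitate SOBIR1 from equal total protein at about 40 hours and blot it alongside a co-expressed, unrelated GFP-tagged membrane protein of different size. Loss of both would suggest a general expression problem.

If SOBIR1 is down, she should co-express it in unsilenced plants with untagged kinase-dead BAK1 D416N, wild-type BAK1 or a neutral construct, each at an OD600 of 0.5, with the expression booster P19 at 1. After two days, she should immunoprecipitate SOBIR1 and divide its Pro-Q Diamond phosphoprotein signal by its Sypro Ruby protein signal, scaling no added BAK1 to 100%. She must compare receptor amounts here too, then score collapse on day three.

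Approve the order if D416N lowers both readouts against wild-type BAK1 with SOBIR1 levels comparable.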